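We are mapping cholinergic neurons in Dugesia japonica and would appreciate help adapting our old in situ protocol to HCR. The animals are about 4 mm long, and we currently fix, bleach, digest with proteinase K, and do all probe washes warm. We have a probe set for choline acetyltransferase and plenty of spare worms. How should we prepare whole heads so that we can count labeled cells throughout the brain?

A buried neuron is countable only if reagents reach it and it glows brightly enough to outline. Proteinase K mostly helps with access. In Schmidtea, DEEP-Clear S1 markedly improves both, and extra digestion contributes nothing.

Replace your digest with 30 minutes in S1 at 37°C, after bleaching. Move the four half-hour probe washes from 37°C to about 23°C, which should roughly triple fluorescence. Use Fluoromount-G for mounting, since Scale S4 wipes out the signal.

Transfer to Dugesia is unconfirmed. Compare deep slices from S1-treated, digested and untreated heads, and check a target-negative tissue, as cooler washes are less stringent.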